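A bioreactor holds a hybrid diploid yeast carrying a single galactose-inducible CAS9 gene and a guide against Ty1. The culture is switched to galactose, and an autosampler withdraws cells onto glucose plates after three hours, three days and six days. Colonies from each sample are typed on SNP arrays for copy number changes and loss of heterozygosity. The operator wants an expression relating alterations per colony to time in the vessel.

Let alterations arise at rate r while Cas9 is active. If every lineage were cut throughout time t and survived, the mean count would be rt.

However, colonies come only from survivors, and sustained cutting usually kills. Cutting also greatly increases chromosome loss and loss of heterozygosity, either of which can eliminate a lone CAS9. If cutting ends at time T in a lineage, its expected count is roughly r × min(t, T).

Late survivors have mostly lost CAS9, so their counts depend on T and scarcely on t. Because cutting probably caused that loss, they also carry other damage. The mean should therefore sit above zero without climbing. Expect roughly three alterations, excluding aneuploidy, whether induction lasts hours or days.

Since T is unknown, dividing late counts by t cannot recover r. Use only the three-hour sample, and take events divided by colonies as an approximate rate for one division. Retain late colonies, genotype CAS9 and list the selected event that removed it separately. This account is inferred from limited evidence, so compare your samples to check the plateau.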